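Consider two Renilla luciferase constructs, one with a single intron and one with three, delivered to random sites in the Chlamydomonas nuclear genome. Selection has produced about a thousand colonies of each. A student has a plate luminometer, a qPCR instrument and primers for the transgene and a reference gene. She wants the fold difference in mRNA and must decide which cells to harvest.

She should screen equally many clones per construct for activity and, when few express, harvest only the best handful. The reason follows from what a pool contains.

Let a fraction f express at mean level m, with assay background b. The pool reads f × m + b, so the measured ratio is

R = (f₂m₂ + b)/(f₁m₁ + b).

Here f lies between under 0.05 and about 0.8, and is often below half. When b dominates, R approaches one. Colony number appears nowhere, so larger pools cannot help. Luciferase, with relatively little background, can still separate the constructs.

Choosing confirmed expressers brings f near one and raises m, so R approaches the ratio of the chosen clones' levels. Equal screens keep that selection comparable, and five retested clones from 160 is a reasonable start.

With ΔCq = transgene Cq − reference Cq, she calculates 2^(−(ΔCq₂ − ΔCq₁)). This compares top expressers and discards f, which she must report separately.

The model has not been tested directly, and laboratories' findings differ. She should gauge b with parental and no-reverse-transcriptase controls and check that mRNA follows activity.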